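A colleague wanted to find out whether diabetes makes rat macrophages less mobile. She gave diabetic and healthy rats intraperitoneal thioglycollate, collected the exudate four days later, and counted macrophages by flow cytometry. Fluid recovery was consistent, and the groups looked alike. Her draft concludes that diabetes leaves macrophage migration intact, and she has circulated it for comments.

The work addresses accumulation, but the conclusion concerns movement. At steady state, the number present is influx divided by the per-cell loss rate, and halving both gives the same number. Such cancellation is plausible, although unproven, so she needs two further measurements.

First, she should provoke departure. The procedure comes from mice, so she must pilot an LPS dose that clearly lowers counts in healthy rats. She should then randomize each group to intraperitoneal LPS or PBS on day 4 and lavage after four hours. Fitting log counts to disease, treatment, and their interaction gives the comparison she needs: the exponentiated interaction is the diabetic LPS/PBS ratio divided by the healthy one. A confidence interval wholly above 1 suggests impaired exit.

Second, however that turns out, she should test LPS-naive macrophages in transwells, comparing basal and MCP-1-stimulated migration separately. If the assays conflict, she should check viability and cytokine responses, since diabetes could change survival or LPS sensing. The word "intact" is justified only if both assays' intervals lie inside equivalence margins chosen beforehand.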